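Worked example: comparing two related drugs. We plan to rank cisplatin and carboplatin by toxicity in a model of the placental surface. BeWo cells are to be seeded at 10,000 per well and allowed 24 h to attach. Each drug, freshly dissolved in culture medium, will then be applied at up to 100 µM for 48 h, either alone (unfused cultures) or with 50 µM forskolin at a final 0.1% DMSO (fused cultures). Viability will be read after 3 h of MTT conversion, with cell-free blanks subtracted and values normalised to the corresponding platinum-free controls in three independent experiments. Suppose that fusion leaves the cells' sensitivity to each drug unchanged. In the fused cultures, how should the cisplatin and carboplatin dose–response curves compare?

Following the platinum from the tube to the cells, the first place you could lose it is the forskolin vehicle. DMSO binds platinum through sulfur and can inactivate cisplatin, while carboplatin's chelate reacts much more slowly. Your 0.1% is about 14 mM, a 140-fold excess over the top dose, so the question is how fast it reacts. In neat DMSO, about 14 M, cisplatin reacts on a timescale of roughly an hour. A thousandfold dilution stretches that direct route to many hundreds of hours. DMSO can also capture aquated cisplatin, but it competes with over 100 mM chloride and with stronger sulfur ligands in the medium, while the cells take up drug from the start. Some loss is plausible, but closing the usual potency gap would require losing around 90% of the exposure. That is unlikely with drugs dissolved directly in medium.

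Inside the cell, cisplatin aquates and binds DNA much faster than carboplatin, so far more of it becomes damaging adducts within 48 hours. At the final step, forskolin may change cell number and MTT reduction per cell, but your forskolin-treated, platinum-free controls absorb that baseline change for both drugs.

You should therefore see the cisplatin curve well to the left of the carboplatin curve in fused cultures, by roughly tenfold, much as in unfused cultures. As a rough estimate, cisplatin should halve the signal somewhere between a few and a few tens of micromolar. Carboplatin will probably give only a partial decline, and if it stays above 50% you should report its IC50 as greater than 100 µM. Adding 0.1% DMSO to the unfused wells would match the vehicle, but I would not expect it to change the ranking.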